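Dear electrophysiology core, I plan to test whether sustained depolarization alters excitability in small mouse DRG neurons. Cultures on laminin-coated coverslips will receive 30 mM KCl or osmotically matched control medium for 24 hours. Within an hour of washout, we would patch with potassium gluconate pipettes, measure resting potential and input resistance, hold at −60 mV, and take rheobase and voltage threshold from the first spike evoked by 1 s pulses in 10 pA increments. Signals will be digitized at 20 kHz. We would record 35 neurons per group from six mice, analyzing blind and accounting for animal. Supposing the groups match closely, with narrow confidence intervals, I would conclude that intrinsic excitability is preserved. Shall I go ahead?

Recovery after washout could erase a treatment effect before it is recorded. Rapid changes may indeed fade, but adaptations in channel abundance built up over 24 hours are likely to persist for at least part of the first hour, so the timing is reasonable. Osmotic effects are controlled, and 20 kHz sampling is adequate for comparing thresholds. The gluconate junction potential, roughly 15 mV, should affect both groups equally once they are in the same bath. Holding at −60 mV removes differences in resting potential, but those are measured beforehand. Steps of 10 pA could blur a small rheobase shift, though probably not a substantial one.

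The harder question is whether matching first spikes means matching excitability. Rheobase and voltage threshold describe how a rested neuron begins firing. Continued firing also depends on sodium channel recovery, cumulative inactivation and potassium currents recruited by earlier spikes. Sustained depolarization could alter these while leaving resting potential, input resistance and the first spike's threshold nearly unchanged. For illustration, two neurons could each fire once at 100 pA, yet at 300 pA one could fire ten times and the other only once.

That distinction matters particularly in small DRG neurons, which include both single and repetitive firers and signal stimulus intensity through spike number and frequency. A shift between those patterns would be a major change in excitability that none of the planned measurements captures. Narrow confidence intervals would establish similar resting and threshold properties, but would leave that possibility open.

As planned, the study carries a real risk of declaring excitability preserved when firing output has changed. The gap is clear, although the presence of such an effect is uncertain. Go ahead with one addition: continue the 1 s pulses beyond the first spike, to roughly three or four times rheobase in each cell, and compare spike counts across current levels. If those also match, the conclusion would be well supported.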